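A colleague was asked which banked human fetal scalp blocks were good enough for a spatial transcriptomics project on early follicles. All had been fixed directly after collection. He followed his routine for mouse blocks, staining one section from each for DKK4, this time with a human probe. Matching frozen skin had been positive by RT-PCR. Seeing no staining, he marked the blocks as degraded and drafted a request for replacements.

Keep the blocks. Even well-preserved, WNT-active human placodes should look DKK4-negative, and PCR can detect amounts that staining misses. Select blocks by EDAR, FGF20 or SHH signal, which demonstrates both placodes and surviving RNA. Because the evidence is limited, check the DKK4 probe on fresh human explants given 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours. Expect clear induction above the faint signal in vehicle cultures. If so, record native DKK4 as below detection. If stimulated explants stay blank, examine the probe and treatment.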